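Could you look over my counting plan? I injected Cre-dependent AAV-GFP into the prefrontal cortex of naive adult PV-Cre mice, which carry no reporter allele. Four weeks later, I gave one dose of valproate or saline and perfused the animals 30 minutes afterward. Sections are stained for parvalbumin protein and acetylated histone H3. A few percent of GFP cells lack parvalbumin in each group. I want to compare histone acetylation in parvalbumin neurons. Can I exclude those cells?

Yes, you can exclude them. Marker-negative labeled cells need special care when a treatment has suppressed the marker, because neurons that recently lost it can still contain Cre and activate the virus. Dropping them then removes part of the effect. Your mice were untreated throughout the four weeks of labeling, and half an hour is too short to clear existing parvalbumin protein. The small, similar fractions fit ordinary background, so you need no Cre staining series or faster vector.

Go ahead with the standard analysis.

1. Set GFP and parvalbumin thresholds while blind to treatment, and apply them to all sections.
2. Report specificity for each mouse as double-positive cells divided by all GFP cells.
3. Measure nuclear acetylated H3 in the double-positive cells, using identical imaging settings and background subtraction.
4. Average within each mouse, and compare the groups with the mouse as the unit.
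5. Include your usual Cre-negative injection control for this virus batch.

State the exclusion rule in your methods, along with the number of cells it removed from each group.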